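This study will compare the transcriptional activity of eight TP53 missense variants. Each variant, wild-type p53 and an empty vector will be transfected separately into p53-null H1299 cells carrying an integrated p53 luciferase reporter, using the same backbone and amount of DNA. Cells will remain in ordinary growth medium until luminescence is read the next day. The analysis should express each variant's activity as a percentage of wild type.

Signal above the empty vector will be interpreted as p53 activity. That inference would be unsafe after exposure to nucleosome-destabilizing intercalators, which can activate such reporters without p53 and, in the case of CBL0137, induce endogenous targets as well. That effect is not seen equally in all laboratories, so work with those drugs calls for a local comparison of both readouts with and without p53. Here no drug is added, only the p53 construct differs between wells, and the empty vector measures output in the absence of p53.

Readings will be background-subtracted and normalized to a cotransfected constitutive control. Within each experiment, relative activity will be calculated as 100 × (variant − empty vector) / (wild type − empty vector). Means and confidence intervals will come from at least three independent transfections. Protein levels will be checked by immunoblot to help distinguish poor expression from impaired function.

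The eight variants will be ranked on this percentage, and their differences will be reported as differences in p53 transcriptional activity.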